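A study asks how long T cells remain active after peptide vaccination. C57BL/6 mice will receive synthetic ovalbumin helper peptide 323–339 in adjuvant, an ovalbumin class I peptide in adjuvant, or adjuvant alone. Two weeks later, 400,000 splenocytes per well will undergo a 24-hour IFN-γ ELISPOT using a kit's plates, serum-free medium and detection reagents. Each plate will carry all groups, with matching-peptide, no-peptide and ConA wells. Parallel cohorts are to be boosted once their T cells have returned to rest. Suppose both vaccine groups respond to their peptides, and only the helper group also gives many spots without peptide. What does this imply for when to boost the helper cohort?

Spots without added peptide indicate continuing activity only if the wells contain no antigen, so the first step is to consider what the splenocytes bring with them and what they meet during the assay.

A general adjuvant effect should also appear in the adjuvant-only mice, and nonspecific plate or detection background should affect all groups on a shared plate. Neither fits. Helper peptide persisting in an adjuvant depot could, however, keep T cells active or reach the well on presenting cells. That would be a real reason to wait.

The cells then spend 24 hours in contact with the kit's medium and whatever was used to block and stabilize its plates. Serum-free does not mean protein-free, and these ingredients are unspecified. If they include ovalbumin or egg-derived material, splenic presenting cells will process it and display the 323–339 region on class II molecules. Even resting memory cells could then make IFN-γ within the assay. Soluble ovalbumin enters the class I pathway much less efficiently, so the class I group could remain silent, as would the unprimed controls. This produces exactly the observed pattern, and neither ConA nor matching-peptide wells would expose it.

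Ovalbumin in this kit is a conjecture, but the two explanations have opposite consequences. Under one, the cells are still active. Under the other, they may already be resting, and waiting for the spots to disappear means waiting for memory to fade.

The same splenocyte suspensions should therefore be compared in the kit and on self-coated plates with blocker and medium known to be egg-free, with and without peptide. Loss of the unstimulated spots with a preserved peptide response would implicate the kit, whereas persistence would support activity originating in the mouse.

Until that comparison is made, the result does not establish when to boost, and postponing on its strength risks timing the helper cohort to an assay artifact.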